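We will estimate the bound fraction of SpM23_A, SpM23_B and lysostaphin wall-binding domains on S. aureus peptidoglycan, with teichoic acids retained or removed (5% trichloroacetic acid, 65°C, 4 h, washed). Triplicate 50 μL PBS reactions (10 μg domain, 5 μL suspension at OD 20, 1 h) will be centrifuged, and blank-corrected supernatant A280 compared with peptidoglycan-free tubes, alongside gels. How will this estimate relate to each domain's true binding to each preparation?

Let's start with the mass balance. We have 0.2 mg/mL domain, and whatever pellets with the wall disappears from the supernatant. The bound fraction is one minus the ratio of corrected supernatant A280 to that of the peptidoglycan-free tube. Each domain's extinction coefficient cancels, tube losses largely cancel, and there are no washes to strip weakly bound protein.

Could wall material distort the absorbance? We expect roughly 0.2 to 0.5 from the protein per centimetre of path, so stray absorbance of 0.05 would matter. However, peptidoglycan and teichoic acids absorb little at 280 nm, washing removes the acid, and a blank for each preparation covers leached material and fine particles. Isolated binding domains shouldn't digest the wall and release more. The gels independently check depletion, which is especially useful if a short optical path makes readings small.

Are the two preparations equivalent? Hot acid removes teichoic acids and may alter the wall somewhat, and equal OD needn't mean equal peptidoglycan. That could shift a modest difference between preparations, but it doesn't falsify the fraction bound in either tube. We would measure muramic acid before making claims per unit of peptidoglycan.

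So the estimate should track each domain's true bound fraction on each preparation reasonably well, with no large systematic bias expected. It applies to this protein-to-wall ratio in PBS and isn't an affinity constant, and depletion of only a few percent will be hard to distinguish from zero.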